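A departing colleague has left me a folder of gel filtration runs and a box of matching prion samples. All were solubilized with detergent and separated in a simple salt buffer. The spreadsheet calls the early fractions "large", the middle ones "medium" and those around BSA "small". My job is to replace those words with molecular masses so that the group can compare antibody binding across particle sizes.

I can't assume these fractions are even in size order. With no detergent in the buffer, big prions may be held on the matrix and only come away with the micelles, around BSA. Antibody differences would then prove nothing about oligomer specificity. I'll relabel everything by elution volume and mark the sizes undetermined.

Next I need each sample's history. Protease-resistant material from late-disease brain is mostly large, with labs quoting anything from hundreds of kilodaltons to megadaltons. Early-infection brain and fresh in vitro amplification products really can consist mainly of small oligomers.

Light scattering won't settle it, since abundant micelles can drown out the protein. Most of my effort should go into velocity gradients of each load and peak, with monomer and size standards in parallel. I'll match the loading density to the top layer and include a gradient with detergent. Only material that stays high earns the word "small".

Experience elsewhere is inconsistent, so I'll check our column with detergent-containing buffer too. I'll keep the calibration only if elution is unchanged and sedimentation agrees. Otherwise I'll enter sedimentation bounds.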